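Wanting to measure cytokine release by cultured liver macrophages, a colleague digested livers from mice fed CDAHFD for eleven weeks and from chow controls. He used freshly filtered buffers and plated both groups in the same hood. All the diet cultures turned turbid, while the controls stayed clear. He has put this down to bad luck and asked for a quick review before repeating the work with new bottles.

Add 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin to every buffer from digestion onward, and keep antibiotics in the medium. The clear controls suggest that the bacteria came with the diseased livers, probably from the gut, so new bottles are unlikely to help. These doses come from stellate cell work, so pilot them on macrophages beside an identically treated chow preparation and a buffer-only well, inspecting daily. Antibiotics neither guarantee sterility nor remove bacterial products, which may themselves stimulate cytokine release.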